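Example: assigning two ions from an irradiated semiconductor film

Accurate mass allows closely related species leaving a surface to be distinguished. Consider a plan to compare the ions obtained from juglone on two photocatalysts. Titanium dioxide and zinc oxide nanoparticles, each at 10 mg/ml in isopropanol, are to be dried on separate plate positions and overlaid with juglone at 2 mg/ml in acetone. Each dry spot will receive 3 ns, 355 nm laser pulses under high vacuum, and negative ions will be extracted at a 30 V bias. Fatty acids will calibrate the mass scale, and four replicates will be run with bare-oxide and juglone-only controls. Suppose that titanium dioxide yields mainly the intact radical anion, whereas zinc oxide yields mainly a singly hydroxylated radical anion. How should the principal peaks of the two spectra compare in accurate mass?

A juglone molecule first lands on the oxide as the acetone evaporates, then waits in air and under vacuum. Free juglone sublimes fairly readily, so some may be lost, although molecules chelated to surface metal sites should persist. Loss would have to be nearly complete to prevent assignment, and the stated ions imply that enough remains. It would affect intensity without shifting mass.

The 355 nm pulse then excites the oxide, and the molecule can capture an electron or react with oxidants derived from surface hydroxyl groups and adsorbed water. With no bulk solvent and little oxygen, this chemistry may differ from photocatalysis in solution. That would matter for predicting degradation in water, but the comparison concerns only the ions formed here. Extraction at 30 V changes their kinetic energy, and collisions are too scarce under high vacuum to make extensive further reaction likely.

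The departing molecule could also have lost a proton, giving peaks at m/z 173.024 or 189.019. Their carbon-13 satellites lie about 0.0045 below the radical anions, but at roughly 11% of an already minor peak, they should barely move the principal centroids.

Titanium dioxide should therefore give the C10H6O3 radical anion at m/z 174.0322, and zinc oxide the C10H6O4 radical anion at m/z 190.0272, both including the electron mass. Hydroxylation replaces H with OH, so the zinc oxide peak lies higher by one oxygen atom, 15.9949 Da. This shift establishes the added oxygen but not its position.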